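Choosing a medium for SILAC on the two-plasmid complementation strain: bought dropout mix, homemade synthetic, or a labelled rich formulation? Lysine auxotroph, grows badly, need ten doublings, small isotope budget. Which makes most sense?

Buy a dropout mix lacking lysine and your two selection nutrients, and add heavy lysine yourself. It maintains both plasmids and uses little isotope. Homemade is better only if that combination is unavailable or you need to adjust individual supplements. Labelled rich medium is expensive and removes nutritional selection.

1. Use 6.7 g/l yeast nitrogen base without amino acids, the mix, 2% glucose and 30 mg/l lysine-8, added from a filtered stock. Make the light medium from the same base.
2. Rehearse with ordinary lysine at 20, 30 and 50 mg/l, and take the lowest that doesn't limit growth at your harvest density. If growth is poor throughout, double the dropout mix.
3. Get the doublings in small volumes. Grow 5 ml from an OD600 of 0.03 to 1, then dilute it into 160 ml and grow to 1 again. That gives ten doublings for about 5 mg of lysine.
4. Check that incorporation exceeds 95%, ideally 98%, in a heavy-only sample before mixing.
5. Digest with Lys-C so that nearly every peptide carries label, with no need for heavy arginine.

Label the healthier control heavy if you can afford only one orientation, though a label swap is worth having. Avoid rescuing growth with yeast extract or peptone, as both contain light lysine.

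If the plasmids carry overlapping halves of an essential gene, keep both selections even in starters, and blot for full-length protein before mixing. Recombination may rebuild the gene, and those faster cells can spread overnight without selection, pulling your ratios towards wild type.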